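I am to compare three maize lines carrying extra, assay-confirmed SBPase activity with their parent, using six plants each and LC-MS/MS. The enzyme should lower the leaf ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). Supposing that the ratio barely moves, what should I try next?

A silent transgene is the obvious suspect, but the activity assays exclude it. What bothers me is letting a bulk amount stand for one of its ingredients. The rest pads the figure and can bury real changes. A calcium precipitate from seaweed can contain so much other material that its weight says little about the alginate being sought.

My peak is the pellet, and cycling SBP is the alginate. In maize, most measured SBP fails to label with ¹³CO₂, probably being inactive or another compound altogether. My ratios would run high, and I could miss a real fall.

Better standards won't reveal this, so I need the fraction that labels. I'll feed all four genotypes ¹³CO₂, freeze-clamp unshaded leaves from ten seconds to an hour, and check that S7P labels strongly. I'll multiply each amount by one minus its plateau unlabelled fraction, then report the recalculated ratio beside the original.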